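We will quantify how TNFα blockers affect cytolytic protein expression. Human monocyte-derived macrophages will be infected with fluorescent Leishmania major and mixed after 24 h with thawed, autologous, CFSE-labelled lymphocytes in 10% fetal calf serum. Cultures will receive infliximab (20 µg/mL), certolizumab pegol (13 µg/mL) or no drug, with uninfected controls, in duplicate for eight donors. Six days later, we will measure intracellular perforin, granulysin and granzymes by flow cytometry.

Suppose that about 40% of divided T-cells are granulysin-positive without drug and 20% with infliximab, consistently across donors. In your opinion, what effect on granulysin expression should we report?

Let's start with the denominator. Granulysin appears late after T-cell activation, so a drug that reduces proliferation could lower it across all T-cells simply by leaving more of them resting. We have gated on divided cells, which removes most of that problem. The divided cells could still have completed fewer rounds, or contain a different CD4/CD8 mix. Either shift would need to be large to explain a halving, and we can check using CFSE generations and subset markers. Even then, it would explain how the fraction fell without undoing the observation.

Could we be seeing release of stored granulysin? That would require infliximab to increase degranulation substantially, which is unlikely when we are blocking an activating cytokine.

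So we should report that infliximab reduced the granulysin-positive fraction of divided T-cells from about 40% to 20%, a fall of 20 percentage points or roughly half, with the donor-paired confidence interval. We should show the proportion that divided alongside it, since the total number of granulysin-positive responders could fall further. This describes how many divided cells express granulysin, while the amount per positive cell needs fluorescence intensity. We should report certolizumab separately before extending the finding to TNFα blockers generally.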